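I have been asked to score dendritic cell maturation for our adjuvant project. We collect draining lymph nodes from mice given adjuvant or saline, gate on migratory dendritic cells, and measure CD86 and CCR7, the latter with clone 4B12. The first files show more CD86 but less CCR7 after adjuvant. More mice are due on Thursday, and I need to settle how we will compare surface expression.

Those inflamed nodes may hold extra CCL19, which hinders 4B12 binding while it occupies CCR7. Dim cells could therefore have all their surface receptor. Before staining, I'll split every cold suspension, mock-wash half, and strip half in ice-cold 0.2 M acetic acid with 0.5 M NaCl, immediately neutralizing and washing twice. If the adjuvant group rises to match stripped controls, masking is likely. Evidence is limited and varies between labs, so I'll first try 15–60 seconds on dendritic cells loaded with CCL19 on ice, seeking restored staining without damage.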